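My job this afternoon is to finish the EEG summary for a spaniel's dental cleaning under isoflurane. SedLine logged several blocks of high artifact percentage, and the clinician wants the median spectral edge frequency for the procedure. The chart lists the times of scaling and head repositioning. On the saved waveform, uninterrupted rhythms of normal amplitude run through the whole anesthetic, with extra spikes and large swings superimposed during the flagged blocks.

My instinct is to omit those blocks and take the median. That would be unsafe if they contained nearly flat EEG, since SedLine can flag heavy suppression in a still dog, and deleting it would hide the deepest anesthesia. Few flags would be no guarantee against suppression either, which is why the waveform, suppression ratio and muscle activity matter when judging depth.

This waveform answers the question. The background keeps its normal amplitude without interruption, even beneath the flags, so there is no suppression to lose. The added spikes and swings are what I would expect from instruments and handling, and they would distort a frequency measure.

I will go ahead with our normal artifact threshold, match the rejected blocks to the chart, and trim any obvious contamination at their edges. Then I will take the median of the remaining spectral edge values. My note to the clinician will give that median, its interquartile range and the minutes excluded, and will say that the background EEG remained continuous.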